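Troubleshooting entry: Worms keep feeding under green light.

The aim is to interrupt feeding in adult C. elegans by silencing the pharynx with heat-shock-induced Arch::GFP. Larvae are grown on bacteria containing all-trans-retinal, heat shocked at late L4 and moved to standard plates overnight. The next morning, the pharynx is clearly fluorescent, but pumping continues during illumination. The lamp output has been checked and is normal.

Feed these worms bacteria containing 500 µM retinal for 3 hours in the dark, then retest. Restored silencing points to missing cofactor. Free retinal appears to run short about 6 hours after withdrawal, while induced Arch needs about 12 hours to become fully effective. Empty Arch still fluoresces. In future, keep worms on retinal for 24 hours after heat shock, after which loaded Arch should work for another day without it. These timings rest on limited paralysis data, so confirm them for pumping with controls fed retinal continuously or never.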